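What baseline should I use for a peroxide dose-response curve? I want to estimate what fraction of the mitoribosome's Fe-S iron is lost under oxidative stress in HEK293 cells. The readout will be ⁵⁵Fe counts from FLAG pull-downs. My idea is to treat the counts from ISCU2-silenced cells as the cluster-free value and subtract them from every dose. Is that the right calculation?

Check that baseline first by counting lysate and resin with and without confirmed knockdown, including tag-only controls and recovery blots. ISCU2 depletion makes cells accumulate iron and may raise pull-down counts despite real clusters, so your subtraction could go negative. Labs differ on this. A fall with steady background and recovery validates the signal. If extra iron could be masking one, silence the ligating subunits mS25 and bS18m together and confirm that lysate ⁵⁵Fe stays similar. If counts then approach tag-only levels, use tag-only background as the zero for your curve.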